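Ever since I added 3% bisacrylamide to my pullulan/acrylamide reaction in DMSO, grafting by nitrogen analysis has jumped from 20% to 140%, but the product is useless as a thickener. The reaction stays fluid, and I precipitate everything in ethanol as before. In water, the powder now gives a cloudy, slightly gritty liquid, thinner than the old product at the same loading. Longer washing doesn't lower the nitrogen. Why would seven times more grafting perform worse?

You have most likely made crosslinked microgel particles. Nitrogen analysis counts all retained polyacrylamide, plus the bisacrylamide, whether or not it is attached to pullulan, and crosslinked polymer cannot be washed out. The 140% therefore doesn't establish more grafting.

Thickening needs long, dissolved chains or highly swollen particles. At 3% bisacrylamide you get tight particles that occupy little volume per gram, hence the cloudy, gritty, thin liquid. The reaction stays fluid because they never join into one continuous gel.

To check, stir the old and new products at 1% in water overnight, then centrifuge at around 10,000 g for 20 to 30 minutes. A substantial nitrogen-rich pellet from the new one that won't dissolve in fresh warm water confirms crosslinked material. If it instead clears and thickens, the powder was merely slow to hydrate, and gentler drying and finer grinding should help. Crosslinked powder isn't practically recoverable as a soluble thickener.

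For the next run, leave out the bisacrylamide. If you want to explore light branching, run 0.02, 0.05 and 0.1% on acrylamide alongside it, and stop where haze appears or viscosity falls. To improve on the old product, aim for longer chains by halving the initiator, deoxygenating thoroughly and using the lowest temperature at which your initiator works well.

If that isn't enough, move to water, which dissolves pullulan and generally gives much longer polyacrylamide chains than DMSO. A reasonable start is 1 to 2% pullulan, 5% acrylamide and a few millimolar ceric ammonium nitrate in dilute nitric acid, under nitrogen at 30 to 40 °C. Cerium forms radicals on the pullulan itself, favouring true grafts. Start small and watch the exotherm.

Rank the products by viscosity at equal concentration and shear rate, together with soluble fraction. Ethanol also precipitates free polyacrylamide, so even your original 20% may overstate the grafting. A pullulan-free blank will show how much survives your workup.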